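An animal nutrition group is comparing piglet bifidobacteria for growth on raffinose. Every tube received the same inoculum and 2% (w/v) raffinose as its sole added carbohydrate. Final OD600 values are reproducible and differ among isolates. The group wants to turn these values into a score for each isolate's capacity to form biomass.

The telling detail is that every tube contained 2% sugar. Write a blank-corrected reading as Y(c) = P × f(c), where P is the isolate's peak yield and f(c) is the fraction attained at concentration c. Treating Y(2%) as capacity assumes f(2%) = 1.

That holds if yield rises and stays level. However, oligosaccharide yield can turn downward, leaving f near one half. A low reading could then reflect either small P or small f, and replication cannot separate them. Only varying c can. Evidence for downturns is sparse, so raffinose must be tested directly.

Grow the isolates and a known utilizer at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with constant inoculum and medium strength, plus lactose and no-sugar controls. Record biological triplicates for about 72 hours to allow for second growth phases. Estimate P from the highest mean final OD and verify it independently. The shortfall follows as 1 − f(2%) = 1 − Y(2%)/P.

Score isolates by P, stating its concentration. Since f may vary between isolates, no shared multiplier can repair the original table.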